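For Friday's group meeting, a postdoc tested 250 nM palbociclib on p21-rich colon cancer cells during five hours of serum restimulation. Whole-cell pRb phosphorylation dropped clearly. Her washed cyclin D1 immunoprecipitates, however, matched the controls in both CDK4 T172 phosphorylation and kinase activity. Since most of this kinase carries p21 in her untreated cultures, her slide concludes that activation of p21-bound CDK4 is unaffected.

The p21 association was measured only in untreated cultures. Palbociclib apparently leaves active CDK4 p21-free, and cyclin D1 beads still recover it, with the drug washed off. Those beads cannot speak for the p21-bound pool. She should precipitate p21 and cyclin D1 in parallel, comparing CDK4 recovery, phosphorylated fraction and activity per CDK4. Expect activation to fall only with anti-p21. Her pRb result already supports the dose. Because the redistribution is inferred from one line, she should check that cyclin D1-associated activity survives p21 depletion.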